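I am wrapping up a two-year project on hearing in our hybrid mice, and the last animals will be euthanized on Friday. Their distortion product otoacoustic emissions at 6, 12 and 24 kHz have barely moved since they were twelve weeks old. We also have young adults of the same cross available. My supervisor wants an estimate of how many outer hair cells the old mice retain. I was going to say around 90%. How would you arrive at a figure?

Collect cochleae on Friday and count the cells. Youthful emissions can persist with only a quarter to a half of the local outer hair cells remaining, so your estimate could be severalfold too high. That range rests on limited evidence and cannot predict your hybrids' counts.

Label old and young whole mounts with phalloidin and anti-myosin VI. Count outer hair cells per 100 micrometers from apex to base, including each tested frequency place. Take particular care over the apex, which can deteriorate first. For each location, report 100 × old density / mean young density.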